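Anyone building a rapid test strip would assume that more gold-tagged antibody gives a darker line. Yet when the same antibody also does the capturing, the line can grow paler. The tagged copies probably cover the target's binding sites before it arrives.

A pharmacologist might likewise expect a second drug outside a cell to hasten export of the first through the transporter OCT1. Export can slow instead, possibly because the second drug gets in and obstructs it. Each addition seems to use up something that the measured process needs.

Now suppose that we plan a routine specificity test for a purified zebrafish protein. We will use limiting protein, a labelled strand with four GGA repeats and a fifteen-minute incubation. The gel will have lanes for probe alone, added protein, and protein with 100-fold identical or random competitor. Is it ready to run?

Again we are adding a rival while holding the shared partner fixed, which starves whatever we're watching. Random DNA is our surplus antibody or second drug, and protein is what gets used up. Sheer quantity can compensate for weak binding, so both competitors may clear the band, and we would misfile the protein as nonspecific.

The plan isn't ready. That pattern can conceal strong selectivity, and the real favourite might be the complementary strand. Add direct measurements for both strands, the duplex and scrambles of the same length and composition. Use surface plasmon resonance with about 60 response units of each DNA, titrate the protein, and judge preference from the ratios of apparent dissociation constants.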